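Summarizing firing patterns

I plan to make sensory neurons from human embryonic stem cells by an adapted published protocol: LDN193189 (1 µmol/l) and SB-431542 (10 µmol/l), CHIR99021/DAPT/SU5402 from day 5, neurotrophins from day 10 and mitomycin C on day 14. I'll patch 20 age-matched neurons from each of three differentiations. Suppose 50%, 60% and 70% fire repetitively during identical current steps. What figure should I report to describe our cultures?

The step I would look at hardest is mitomycin C, because besides removing dividing cells it can damage DNA and stress mitochondria in neurons, which could affect their survival or excitability. However, a brief treatment is routine in sensory differentiations. It would mislead you only if it left so many cells unhealthy that those you could patch were unrepresentative, and damage on that scale should show as fragmented neurites and depolarized resting potentials.

Your adaptations could also shift subtype or maturity, since the timing of CHIR99021, DAPT and SU5402 influences both. That would matter if you claimed equivalence with the published method. Here you are describing your own cultures by measuring them directly, so any such shift is part of what you are reporting.

Report that 60% ± 10% of neurons fired repetitively (mean ± SD of three differentiations, 20 neurons each, 36 of 60 overall), and show the individual values of 50%, 60% and 70%. Sampling 20 cells alone gives an SD of about 11 percentage points, so this spread is no evidence that the batches differ. Give your protocol, the age at recording, the current steps and your definition of repetitive firing alongside the figure.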